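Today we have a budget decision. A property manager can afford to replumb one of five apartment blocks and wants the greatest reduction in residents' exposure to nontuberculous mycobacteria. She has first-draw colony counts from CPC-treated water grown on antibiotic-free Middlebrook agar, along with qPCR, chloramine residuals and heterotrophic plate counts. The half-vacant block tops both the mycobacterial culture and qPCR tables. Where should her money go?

Before she spends anything, we need to know what grew. CPC thins out other bacteria, but start with enough of them and the leftovers take over the plate. In that half-vacant block, fewer than one colony in ten might be mycobacterial, against at least three in four in a cleaner block. An exposure estimate inherits that error.

You may object that qPCR agrees. But idle pipes can encourage mycobacteria and their rivals alike, so the two could agree either way. Look instead at her heterotrophic counts. Thousands per milliliter are a warning, and under a couple of hundred is encouraging, though neither is a validated cutoff.

So have the laboratory choose at least ten percent of each sample's colonies at random and identify them by MALDI-TOF, with bead beating and a mycobacterial library. Divide confirmed mycobacteria by isolates analyzed, multiply by that sample's original count, and compare the blocks afresh.

Suppose the leader drops to fourth. Is it cleared? No, because overgrowth can conceal mycobacteria and its qPCR remains high. Resample it, adding antibiotic-containing medium with a recovery check, before committing the money.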